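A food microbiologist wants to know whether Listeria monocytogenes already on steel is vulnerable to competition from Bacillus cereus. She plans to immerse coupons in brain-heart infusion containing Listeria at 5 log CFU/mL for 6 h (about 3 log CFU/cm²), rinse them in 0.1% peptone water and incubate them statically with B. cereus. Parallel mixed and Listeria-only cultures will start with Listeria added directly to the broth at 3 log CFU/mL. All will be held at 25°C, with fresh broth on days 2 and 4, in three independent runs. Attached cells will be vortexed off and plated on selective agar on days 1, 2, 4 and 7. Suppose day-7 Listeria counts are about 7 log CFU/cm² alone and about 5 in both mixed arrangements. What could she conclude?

The plate count responds to Listeria cells that come off the steel and form colonies on selective agar, so I want to know whether anything besides competition could remove 99% of that signal. Some B. cereus can grow on Listeria media, but counting them by mistake would raise the mixed counts. A mixed biofilm might release cells less readily, or stressed Listeria might plate less well. Those effects could plausibly cost a few-fold, but a hundredfold loss is unlikely for cells kept in replenished rich broth at 25°C and recovered in the same way.

I also notice that the Listeria-only culture starts from suspended cells, so it isn't an exact match for the pre-attached arm. Could attachment and rinsing alone leave the biofilm two logs smaller a week later? Rinsing in peptone water is gentle, and the starting load of about 3 log CFU/cm² is what remains attached. Those cells will divide, shed into the broth and bring it to saturation within roughly one to two days, with two feeds still to come. If B. cereus had no effect, I would expect these coupons to approach 7 log as well. A pre-attached monoculture would be a tidy addition, but the starting difference should have faded long before day 7. The two suspension-started arms also show the same deficit without any difference in handling.

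She can conclude that Listeria already attached to steel is vulnerable to competition from this B. cereus strain under these conditions. It ends about a hundredfold below the monoculture, and a six-hour head start gives no evident protection by day 7. This is restricted growth, since the attached population still rose from about 3 to 5 log CFU/cm². The result doesn't identify the mechanism or show that a mature Listeria biofilm would be equally vulnerable.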